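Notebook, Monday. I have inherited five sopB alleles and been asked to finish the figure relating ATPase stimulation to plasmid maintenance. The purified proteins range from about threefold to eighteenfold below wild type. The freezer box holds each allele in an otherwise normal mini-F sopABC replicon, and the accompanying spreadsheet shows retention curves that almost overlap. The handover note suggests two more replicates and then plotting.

What catches my eye is that every construct makes its Sop proteins right next to sopC. That layout can keep a plasmid stable despite a substantial defect, so extra replicates would probably just sharpen a flat line. A constitutive promoter would leave the same arrangement in place. I need the genes and the centromere on different molecules, where small effects can grow to hundreds-fold.

I'll make a reporter that keeps sopC and lacks sopA, sopB and any killing system. Each complete sopAB operon will go under a lac promoter on a pSC101 vector. I'll start with a host lacking Lac repressor, in minimal glycerol medium.

Wild type and empty vector come first, because they define my window. I'll adjust expression until wild type holds the reporter completely. Matching native protein abundance is the wrong target, since that may stabilize poorly and squeeze the differences.

Then I'll passage all five with selection for the pSC101 vector only, scoring the reporter-bearing fraction F. Loss per generation is L = 1 − (Fₙ/F₀)^(1/n), with n the number of generations. I need early samples, as 5% loss halves F in about fourteen generations.

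The figure will show L(mutant)/L(wild type) against wild-type activity divided by mutant activity, with the partition-free ceiling marked. I'll remeasure the freezer constructs for a neighbouring panel.

Before blaming stimulation, I must confirm similar protein levels and copy numbers, and intact DNA binding, SopA binding and self-association. Fluorescently labelling the reporter would give another check, because fewer, brighter foci at the same copy number would indicate clustering.

The legend needs care. One panel shows natural tolerance, and the other gives a sensitized ranking. Neither sets a minimum activity in cells. I also can't claim that proximity explains any difference, because the supply vector may make much more protein. Few alleles have been examined this way, so I'll let the two panels show whether mine follow suit.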